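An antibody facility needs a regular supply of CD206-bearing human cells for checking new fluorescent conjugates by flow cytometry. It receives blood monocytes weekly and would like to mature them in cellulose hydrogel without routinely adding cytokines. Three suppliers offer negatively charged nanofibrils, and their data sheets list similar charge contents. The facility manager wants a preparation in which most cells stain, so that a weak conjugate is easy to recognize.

Use phosphorylated nanofibrils at about 0.5% (w/v), and dilute them as little as possible. The reasoning follows from how a positive count arises.

A cell counts as positive when its CD206 signal crosses a gate. That signal reflects its donor, its medium, and the mechanics and chemistry of its surroundings. Hold donor and medium constant, and match storage modulus at 37°C by adjusting solids. If charge were all that mattered, similarly substituted anionic gels would then be interchangeable. They are not: phosphate makes most cells positive, carboxylate about half as many, and sulfate little more than plain cellulose. This ranking is empirical and its mechanism is unresolved, but it means that ordinary anionic gel, typically carboxylated, is the wrong purchase.

Next, final solids equal starting solids multiplied by each dilution factor. Equal-volume mixing would leave 0.25%. Concentrated additions leave 0.5% × 19/20 × 20/21, or about 0.45%. The procedure follows from these two points.

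1. Obtain phosphorylated wood fibrils with about 0.84 mmol/g of phosphate, autoclave at 121°C for 15 minutes, and cool.
2. Work one volume of 10× PBS into 19 of gel by positive-displacement pipetting.
3. Add one volume of cells to 20 of buffered gel. The suspension must be 21 times the final density, which a pilot should settle.
4. Place 40–50 µL in each well of a 96-well plate. Bring to 200 µL with serum-free MammoCult plus 10% proliferation supplement, glutamine, antimicrobials and 4 µg/mL heparin.
5. Feed 100 µL on day three, and measure viability and CD206 on day six.

Because brightness varies between donors, compare conjugates on the same cells. The evidence covers just one phosphorylated material, so qualify each delivery with a trusted antibody, recording fraction and intensity beside unstimulated and M-CSF/IL-4 controls. Do not expect these cells to serve as CD163 standards.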